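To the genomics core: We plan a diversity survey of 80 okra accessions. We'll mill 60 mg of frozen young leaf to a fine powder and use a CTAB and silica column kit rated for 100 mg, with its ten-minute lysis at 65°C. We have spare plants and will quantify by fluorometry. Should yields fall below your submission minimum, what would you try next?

Most people would suspect too much tissue, but your 60 mg is comfortably within the rating.

I would look at the step that uses harsh conditions on the assumption that they can only help. Such conditions also mobilise interfering substances, so the best result often comes at a milder setting. Analysts who measure fluorine in a furnace meet this when extra heat lowers readings from calcium-rich samples, probably because it frees calcium atoms that seize the fluorine.

Okra's abundant mucilage could be your interferent. If warming dissolves more of it and less DNA binds, you might mistake poor capture for incomplete lysis.

I would therefore try omitting the heat. With Norgen's CTAB kit, young leaves of several eudicot crops give about 1.5 to 3 times more DNA unheated. The mucilage explanation is unproven, and okra and other CTAB kits are untested, so this is only a suspicion. Halve ten spare powders by mass, lyse one half at 25°C and the other at 65°C for ten minutes, and compare yield and A260/A230. If heating lowers both, suspect co-extracted contaminants, and run the survey at 25°C after confirming intact DNA on a gel.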